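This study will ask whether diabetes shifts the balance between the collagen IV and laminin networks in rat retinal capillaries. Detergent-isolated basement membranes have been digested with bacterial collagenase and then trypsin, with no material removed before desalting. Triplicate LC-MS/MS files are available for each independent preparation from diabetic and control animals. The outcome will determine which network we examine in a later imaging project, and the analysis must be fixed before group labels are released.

**Primary outcome.** We will quantify collagen IV directly from the ordinary tryptic search. Treating it as lost to collagenase would discard a major signal and leave our question unanswered. Helical fragments go unidentified, but whole digests retain NC1 domains, which probably explain why collagen IV stays prominent.

**Calculation.** Cellular proteins will be excluded, and each share will equal 100 × protein peak area / summed matrix area. We will average injections, total the chains in each family, and compare log2(collagen IV / laminin) between groups, using independent preparations as the units. No multiplier for missing sequence coverage will be applied.

**Blinded checks.** We anticipate collagen IV on the same order as laminin and well above nidogen 1. Its α1:α2 ratio should approach 2:1, within tolerances set from our replicates. Because these expectations rest on sparse human data, we will verify them in our rats. Weak collagen IV will prompt a review of solubilization and NC1 peptides before any biological interpretation.

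**Interpretation.** A shift will guide imaging only after both family totals have been inspected. The ratio compares signals and does not establish absolute amounts.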